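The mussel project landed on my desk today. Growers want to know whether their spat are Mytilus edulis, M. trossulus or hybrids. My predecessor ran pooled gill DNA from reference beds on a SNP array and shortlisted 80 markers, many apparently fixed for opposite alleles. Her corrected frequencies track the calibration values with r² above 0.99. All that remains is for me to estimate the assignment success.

Are those markers really fixed? Pools might miss rare alleles and stretch Fst, and neither that r² nor spare pools would tell me. Evidence on the amount is slim, so I'll type some mussels both ways and compare panel Fst against the same opposite bed.

For the simulation, 0 becomes 0.025 and 1 becomes 0.975. Then, in each species, I sample Beta(kf, k(1 − f)) around each frequency f until a draw lands nearer the other species' frequency. I'll try k = 200, going lower if Fst drops by less than pooling added. Only then will I estimate success.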